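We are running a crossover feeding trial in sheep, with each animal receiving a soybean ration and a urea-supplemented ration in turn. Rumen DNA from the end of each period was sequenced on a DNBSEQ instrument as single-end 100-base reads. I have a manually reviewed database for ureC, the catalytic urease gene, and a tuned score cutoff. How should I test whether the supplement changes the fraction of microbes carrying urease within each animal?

Build the comparison on ureA, ureB and ureC together. A crossover controls for differences between sheep, but diet can also shift organisms whose proteins happen to resemble a short stretch of your marker. Reviewed references and tuned cutoffs can still leave a favorite marker about tenfold above a required partner, with an opposing trend. Mistaken matches are the probable explanation, though that is unproven, and only your data can show whether urease suffers this way.

First, verify that the three subunits travel together in rumen reference genomes, noting extra copies and fusions. Treat fused subunits as separate regions.

Second, run a search for each. Its carrier fraction is (hits ÷ length ÷ mean copies per carrier genome) ÷ S, where S is hits ÷ length averaged over several universal single-copy genes.

Third, check that the fractions are about equal in each sample. Judge gaps against counting error and variation among the single-copy genes. The short ureA and ureB genes will be noisier.

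Fourth, list the best-hit lineages for each subunit under each ration. A group that supplies many reads to one subunit and none to another is suspect. Redo the calculation with groups represented in all three.

Fifth, examine whichever gene runs high. Try stricter identity, compare its doubtful reads with a broad protein database, see whether they stack on one segment, and examine adjacent genes on assembled contigs. You are looking for a fix that closes the gap between partners.

Sixth, fit your crossover model, including animal and period, once per gene. Conclude that diet changes urease prevalence only if all three tell the same story. A pair can agree merely by sharing misleading lineages.

Finally, show every estimate if the conflict survives. Give provisional weight to the lower ones with plausible hosts, while noting that poor reference coverage can undercount a gene. You would need an enzyme assay to say anything about urease activity.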